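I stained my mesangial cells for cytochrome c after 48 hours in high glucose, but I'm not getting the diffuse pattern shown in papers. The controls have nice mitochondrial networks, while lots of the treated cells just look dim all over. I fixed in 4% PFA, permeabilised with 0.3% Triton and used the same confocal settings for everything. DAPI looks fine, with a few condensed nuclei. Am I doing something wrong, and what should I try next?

Probably not. Released cytochrome c spreads through a much larger volume and can be degraded or washed out, so cells often look dim rather than diffuse. However, if many dim cells have normal nuclei, reduced expression or uneven staining is also plausible.

I'd try these in order:

1. Co-stain for TOM20. Bright mitochondria lacking cytochrome c support release, whereas loss of both suggests fewer mitochondria or poor staining.
2. Run a positive control, such as 1 µM staurosporine for 3 to 4 hours with 20 to 50 µM Z-VAD-FMK to keep cells attached. If these also look dim, that is how release appears with your protocol.
3. Sample at 16, 24 and 48 hours, with and without the caspase inhibitor, to catch earlier release. Include a mannitol osmotic control.
4. Fix in fresh, warm 4% PFA for 15 minutes and reduce Triton to 0.1% for 5 to 10 minutes to limit extraction.
5. Take a second image set at higher gain with a wider pinhole, including a secondary-only control, since settings chosen for bright mitochondria can miss diffuse signal.

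Score the percentage of cells that have lost mitochondrial cytochrome c, counting about 200 per condition blind. If it remains ambiguous, blot digitonin fractions alongside whole-cell lysate to separate redistribution from overall loss.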